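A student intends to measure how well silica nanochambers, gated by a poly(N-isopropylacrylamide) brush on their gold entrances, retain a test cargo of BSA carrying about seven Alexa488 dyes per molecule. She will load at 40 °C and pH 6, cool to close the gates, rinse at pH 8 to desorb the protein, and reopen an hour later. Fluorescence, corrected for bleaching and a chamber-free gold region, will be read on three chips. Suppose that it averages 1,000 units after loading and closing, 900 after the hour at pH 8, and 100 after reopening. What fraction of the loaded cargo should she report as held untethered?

At pH 6, BSA adsorbs to the silica walls, so the initial 1,000 units represent the loaded cargo. At pH 8, both protein and silica are more negatively charged, and the protein desorbs. Cargo that is free inside a chamber should remain while the gate is closed and diffuse away once it opens.

The fall from 1,000 to 900 means that 10% was lost during the rinse and hold. The 100 units remaining after reopening represent another 10% that could not leave, presumably because it was still stuck. The difference of 800 units is the cargo that stayed behind closed gates and escaped through open ones.

This arithmetic requires fluorescence to track the amount of protein. Seven dyes on one BSA molecule may partly quench one another, but that factor is essentially the same at every reading and cancels in the ratio. Alexa488 is also practically insensitive to pH between 6 and 8, and bleaching and background have already been corrected. The readings can therefore be compared directly.

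The fraction is (900 − 100)/1,000 = 0.80. Total retention was 90%, but that figure includes the protein that could not be released. She should report that about 80% of the loaded cargo was held untethered for the hour, together with the spread across her three chips.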